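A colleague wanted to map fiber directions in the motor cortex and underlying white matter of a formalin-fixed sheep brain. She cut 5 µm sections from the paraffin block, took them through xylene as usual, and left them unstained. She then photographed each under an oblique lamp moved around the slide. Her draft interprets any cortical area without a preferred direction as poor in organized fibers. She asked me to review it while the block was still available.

That interpretation is unsafe, and she should scan new sections with the paraffin still in place. Scattering depends on refractive index differences, which wax probably enhances around fibers. After xylene, unstained tissue is almost transparent. White matter stays measurable while gray matter sinks into noise, so convincing tracts do not validate her cortical map. Staining would restore only part of the signal.

She should dry fresh 5 µm sections below the wax's melting point, clean the bare glass, and skip all solvents and stains. With the lamp at about 45°, she should set exposure on the waxed tissue and hold it through a full circle in 10° steps. Each frame is divided by a blurred, normalized diffuser image from the same angle. Peaks roughly 180° apart then give each pixel's orientation as (φ₁ + φ₂)/2, modulo 180°.

Evidence for the cortical benefit is limited and largely qualitative. Before dewaxing anything else, she should confirm clear peak pairs and coherent directions that recur in neighboring sections.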